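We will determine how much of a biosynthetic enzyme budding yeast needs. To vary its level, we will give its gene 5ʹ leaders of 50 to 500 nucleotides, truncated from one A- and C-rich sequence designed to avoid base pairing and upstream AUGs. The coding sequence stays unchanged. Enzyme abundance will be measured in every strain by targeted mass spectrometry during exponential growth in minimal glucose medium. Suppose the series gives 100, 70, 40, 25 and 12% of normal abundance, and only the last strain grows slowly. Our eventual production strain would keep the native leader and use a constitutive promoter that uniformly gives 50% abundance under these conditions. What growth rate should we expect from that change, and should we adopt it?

Place the proposed strain on the curve you would have measured. Growth is normal at 100, 70, 40 and 25% abundance, and slows only at 12%. Half the normal amount lies between two levels that both support normal growth, and is twice the lowest level shown to suffice.

The question is whether that curve transfers from altered leaders to an altered promoter. Long leaders might change translation or messenger stability in unintended ways, but you measure the protein itself, so the route to each abundance matters little. The longest leader might also impose some burden of its own. That would cast doubt on why the last strain is slow, without undermining the healthy strains on either side of 50%.

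Could equal abundance conceal unequal activity? The coding sequence is unchanged and the leaders lack upstream AUGs, so there is little reason to expect a different protein. Even if some enzyme in the leader strains were inactive, their normal growth would imply that cells need less than you estimated.

An average can also hide a subpopulation with too little enzyme, and promoters can differ in noisiness. Here, though, you specify that the promoter gives 50% uniformly. Losing native transcriptional feedback is similarly unpersuasive as an objection, because any compensatory expression in the leader strains is already included in their measured abundance. Finally, minimal glucose medium should require the biosynthetic pathway to work, and the promoter's output is specified under those same conditions. The plateau is what we would expect from an enzyme with spare capacity.

I would adopt the promoter and expect an exponential growth rate indistinguishable from the parent's in minimal glucose medium. One side-by-side growth comparison of the finished strain and its parent is sufficient confirmation. This remains a forecast for those conditions, but it is an interpolation with a comfortable margin, and I am quite confident in it.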